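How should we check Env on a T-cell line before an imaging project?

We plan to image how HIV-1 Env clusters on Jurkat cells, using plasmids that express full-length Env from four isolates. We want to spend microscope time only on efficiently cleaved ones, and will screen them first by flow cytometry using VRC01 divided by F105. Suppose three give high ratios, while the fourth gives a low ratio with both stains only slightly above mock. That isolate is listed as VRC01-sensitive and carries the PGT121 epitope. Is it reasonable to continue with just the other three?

What stands out is that both stains are near background for the fourth Env. A low ratio caused by strong F105 binding would show exposed non-neutralizing epitopes, but two faint signals give an uninformative ratio.

Being VRC01-sensitive does not mean that it has to stain. On transfected 293T cells, JRCSF Env is well expressed and behaves as efficiently cleaved, yet it barely stains with VRC01 or b12, although both neutralize its pseudovirus. Your screen could throw out an Env like that. Whether this behavior and the readouts below carry over to your isolate on Jurkat cells isn't established, so make the comparison in your own cells.

1. Transfect the fourth Env beside JRFL, a cleaved reference, and include a mock transfection for background subtraction.

2. Measure expression with PGT121. It binds outside the CD4 binding site, and your isolate carries its epitope. Using VRC01 for this could make abundant Env look scarce.

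3. Stain parallel samples with the cleavage-dependent antibody PGT151, with F105 and with VRC01.

4. Judge PGT151 against PGT121, and separately judge F105 against PGT121. Strong PGT151 binding with weak F105 binding supports cleavage, though indirectly. The expression marker matters because weak F105 staining means little if there is hardly any Env on the cells.

5. Compare the pattern with JRFL. Similar PGT121 and PGT151 signals, low F105 and much weaker VRC01 suggest that the original ratio misled you.

6. Pay attention to modest differences, and do not treat PGT151 as a yes-or-no test. In JRCSF, preventing cleavage leaves about half the PGT151 signal and roughly doubles non-neutralizing binding.

The usual ratio remains reasonable for the other three, provided that VRC01 stains them strongly. Keep the fourth in the running, and book microscope time for it if it shows good expression, strong PGT151 binding and weak F105 binding.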